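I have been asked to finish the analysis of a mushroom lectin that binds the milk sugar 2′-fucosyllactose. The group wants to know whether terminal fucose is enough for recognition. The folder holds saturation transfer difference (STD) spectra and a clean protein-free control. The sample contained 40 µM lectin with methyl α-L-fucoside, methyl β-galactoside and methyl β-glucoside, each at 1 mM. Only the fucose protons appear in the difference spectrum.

The natural first move is to take the fucose signals as showing that fucose suffices. That would be unsafe with an intact oligosaccharide, where an attached neighbour can make essential contacts without giving signals. I would then need the methyl glycoside and a linkage isomer.

But this tube contained separate monosaccharide glycosides. The fucoside bound with no neighbour attached, so the straightforward reading holds. I will calculate (Ioff − Ion)/Ioff for its resolved protons and report that fucose is sufficient for detectable binding at 1 mM.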